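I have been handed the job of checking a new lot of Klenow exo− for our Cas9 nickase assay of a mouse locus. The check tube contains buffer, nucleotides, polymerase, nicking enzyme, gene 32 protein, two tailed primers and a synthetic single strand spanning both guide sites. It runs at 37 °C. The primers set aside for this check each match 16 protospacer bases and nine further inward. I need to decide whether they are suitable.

Nine inward bases would worry me if Cas9 were sitting on the template. It apparently cuts first-round copying short, so each primer's 3′ overhang then needs a Tm above 50 °C unaided. But this tube contains no Cas9. Copies will extend through the other primer's whole site, and all 25 matching bases can pair. I will calculate Tm over those 25 as usual, screen for dimers, and keep the primers if they pass. Then I can run the old and new lots alongside a no-template blank.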